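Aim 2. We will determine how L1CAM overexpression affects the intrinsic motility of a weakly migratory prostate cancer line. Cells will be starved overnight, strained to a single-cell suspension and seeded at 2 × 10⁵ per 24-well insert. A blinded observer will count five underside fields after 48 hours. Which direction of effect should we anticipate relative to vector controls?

Review. The manipulation has two routes to the measurement, and the proposal considers one. When samples differ in an unintended property that also moves the signal, its contribution gets reported as the intended one. Binding assays based on a probe's tumbling suffer from this: nucleic acids in a lysate imitate bound target, probably by raising viscosity.

The unintended property here is cohesion. Your inoculum fills the membrane, and straining won't stop cells from rejoining over two days. Those with extra L1CAM, an adhesion molecule, probably restrain one another above the pores. You may well count fewer of them even if each is more motile, and so call L1CAM a suppressor of movement.

Because a crowded, prolonged assay can invert the result, please make 2 × 10⁴ cells per insert the primary condition, retaining 2 × 10⁵ for comparison at matched times. Pilot both lines at 4, 8 and 16 hours, examining the upper surface before swabbing. Adopt the shortest incubation that gives usable counts with sparse cells still mostly separate, and count the entire membrane instead of five fields.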